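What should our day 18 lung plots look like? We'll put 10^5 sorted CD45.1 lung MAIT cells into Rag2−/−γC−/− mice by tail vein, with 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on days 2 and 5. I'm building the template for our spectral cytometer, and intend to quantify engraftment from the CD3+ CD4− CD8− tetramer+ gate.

That gate treats susceptibility at the start as a description of the population at the finish. The two can part company when depletion is short-lived and the cells then have time to multiply.

Your graft has nearly two weeks after its last dose, and will contain MAIT cells outside that gate. You would undercount engraftment, and might blame the antibodies for the shortfall.

Expect conventional T cells to be undetectable, MAIT frequency to be only slightly altered, and CD4+, CD8+ and double-negative MAIT cells to appear in approximately wild-type proportions. Whether this reflects regrowth, resistance or changing coreceptor expression is untested.

Gate on all CD3+ tetramer+ cells first, obtain absolute counts, and then divide them into the three subsets. Compare these with your input and a few untreated recipients. If CD4 or CD8 staining is blank, check whether residual antibody is blocking it before recording a loss.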